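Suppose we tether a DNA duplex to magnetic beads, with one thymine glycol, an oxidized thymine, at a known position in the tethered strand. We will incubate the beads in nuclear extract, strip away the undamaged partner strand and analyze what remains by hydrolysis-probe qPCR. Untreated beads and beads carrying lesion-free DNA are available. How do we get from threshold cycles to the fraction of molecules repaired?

Most people would first place primers on either side of the lesion and count all signal as repair. To see what that assumes, follow the signal from its two sources.

Let r be the repaired fraction. Each repaired molecule contributes one unit, and each damaged molecule contributes b units, because Taq sometimes copies it. Relative to undamaged DNA, the signal is

f = r + b(1 − r).

Thus f approximates r only when b is small.

To obtain f, also amplify a lesion-free stretch of the same strand. Define ΔCt as the test threshold cycle minus this reference's, and ΔΔCt as the sample's ΔCt minus the undamaged control's. With doubling each cycle,

f = 2^(−ΔΔCt).

Untreated beads have r = 0, so their f equals b. Rearranging gives

r = (f − b)/(1 − b).

A large b leaves you subtracting two similar, noisy numbers, so the main job is to shrink it. In a synthetic hairpin, a primer that covers thymine glycol and ends one nucleotide beyond it (+1) brings b as low as about 0.02, lower than primers ending before or opposite the lesion. Touchdown cycling takes that hairpin to roughly 0.01, whereas proofreading enzymes raise b to about 0.5. Those values need not carry over to your duplex and probe mix, so determine b directly.

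1. Make the +1 primer with A opposite the lesion, plus versions ending several bases early and at −1, 0 and +2.
2. Use non-proofreading Taq, 200 nM of each primer and about 1 attomole to 1 femtomole of template.
3. Run 10 cycles annealing from 64 °C, dropping 0.4 °C each cycle, then 30 at 60 °C.
4. Compare equal damaged and undamaged inputs on one plate, normalized to the reference.

Adopt the primer with the smallest b that still amplifies undamaged DNA well, and use that b to solve for r.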